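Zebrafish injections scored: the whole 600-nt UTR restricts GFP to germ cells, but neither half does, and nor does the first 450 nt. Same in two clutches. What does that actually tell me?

It tells you that none of the three fragments is sufficient in this reporter, and suggests that something in the last 150 nt is needed. My bet is two or more cooperating elements, although a long-range structure also fits. A single short element split at the midpoint can't explain it alone, because the first 450 nt spans that junction.

1. Check how each construct fails. GFP everywhere suggests lost somatic repression, often mediated by miR-430. No GFP suggests lost germ cell protection or poor RNA, so check integrity and tailing.
2. Keep the 3′ end and remove 75, 150 or 225 nt from the 5′ end to locate the upstream requirement.
3. Replace 50-nt blocks in the full UTR to identify elements while preserving spacing. If no block in the last 150 nt matters, the cut at 450 may have left an interfering partial structure, so try cutting past it.

Coinject a red reporter carrying the nanos3 UTR to mark germ cells independently.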